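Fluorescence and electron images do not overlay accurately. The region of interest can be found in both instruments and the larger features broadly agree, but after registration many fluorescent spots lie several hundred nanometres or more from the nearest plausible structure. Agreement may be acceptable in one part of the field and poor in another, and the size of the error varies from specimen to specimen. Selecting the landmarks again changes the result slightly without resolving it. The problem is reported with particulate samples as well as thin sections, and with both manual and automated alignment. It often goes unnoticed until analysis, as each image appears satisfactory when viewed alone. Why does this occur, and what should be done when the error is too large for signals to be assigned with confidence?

The likeliest cause is that the specimen changes shape between images. Drying, staining and electron exposure shrink sections, wrinkle films and shift particles unevenly, so one global transform cannot fit everywhere. Sparse or imprecise landmarks, chromatic shift and lens distortion add further error.

Add 100 nm fluorescent beads visible in both instruments, fit an affine transform on 10 to 15 surrounding the target, and plot the residual errors:

- Smooth patterns that vary between specimens indicate deformation. Register locally and take electron overviews at low dose first. Use nonlinear warping only with dense fiducials.
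- Neighbours displaced in unrelated directions suggest loose particles or mismatched beads. Beads cannot correct for independent movement, so improve adhesion and avoid drying or staining loose particles between images. If drying beforehand dims the label, depositing in about 1% gelatin can keep particles dispersed, fluorescent and in place. This suits cellulose nanocrystals, but check signal, positions and electron contrast for other particles.
- A pattern repeated across specimens or tied to one colour indicates optics. Calibrate with multicolour beads and a grating replica.
- Errors growing beyond the landmarks indicate extrapolation, so spread them more widely.

Measure accuracy on beads excluded from the fit, and never align on the structures being tested. Assign a signal only when a single candidate lies within the radius containing 95% of those errors. Otherwise, report it as ambiguous, or test association across many spots against randomised positions. If individual identities are essential, repeat with denser fiducials or confirm by immunogold labelling, checking one overlay before collecting the full set.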